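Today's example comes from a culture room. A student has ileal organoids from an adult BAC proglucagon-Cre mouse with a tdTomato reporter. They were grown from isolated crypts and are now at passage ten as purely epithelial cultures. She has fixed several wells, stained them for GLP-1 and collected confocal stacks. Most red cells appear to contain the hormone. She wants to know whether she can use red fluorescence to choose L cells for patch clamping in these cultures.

A hasty assessment would mark her specificity as inflated because she hasn't counted any stroma, and that would be a mistake. Let's see why someone might say it.

In the intact intestine, this driver also labels mesenchymal cells in the villus core. They turn up after birth, contain no GLP-1, and can lose a floxed gene just as L cells do. If she were validating a knockout in the animal, we would ask for GLP-1, vimentin and α-smooth muscle actin, and have her score the lamina propria as carefully as the lining.

But look at what is in her dish. These are established, purely epithelial cultures. They have no lamina propria, so there is no labelled mesenchyme for her pipette to land on. The usual comparison of reporter and hormone is the right one.

First, she sets her thresholds, using reporter-negative organoids for the red channel and a well without primary antibody for the stain.

Second, she picks organoids from several wells without favouring the bright ones, and steps through each stack so that overlapping cells are counted separately.

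Third, she tallies three groups: cells with both signals, cells that are only red, and cells with only GLP-1.

Fourth, she divides the double-positive count by all GLP-1 cells. That is coverage, and it tells her how much of the L-cell population she can see.

Fifth, she divides the double-positive count by all red cells. That is specificity, and it matters most here, because it estimates the chance that a cell she chooses really is an L cell.

Finally, she repeats the count in independent cultures to see that it holds. If specificity is consistently high, she reports it as the value for her organoids and starts recording from red cells.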